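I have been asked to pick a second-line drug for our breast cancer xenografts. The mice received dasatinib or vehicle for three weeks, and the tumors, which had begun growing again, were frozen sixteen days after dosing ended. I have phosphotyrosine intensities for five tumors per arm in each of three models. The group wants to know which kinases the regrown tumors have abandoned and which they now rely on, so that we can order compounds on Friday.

Before ranking anything, I need to decide whether these tumors show recovered signaling. Dasatinib leaves plasma within hours, but after weeks of dosing, Src family kinases and their substrates can stay underphosphorylated for one to three weeks, even in growing tumors. If I assume recovery, I could mistake the treatment's footprint for a permanent switch of pathways.

I will first calculate log2(treated intensity / mean vehicle intensity) per site within each model, test across models with Benjamini–Hochberg correction, and check each model's direction. If Src family sites fall together with CDCP1, tensin, DDR1 and ephrin receptors, I will label that group as probable lingering suppression. It cannot tell me what growth depends on, and an unremarkable transcriptome would not rule it out.

For candidates, I will run kinase enrichment on sites more than 1.5-fold above the cohort mean in each model's vehicle tumors, then see which remain phosphorylated after treatment. That is an unvalidated predictor, so the shortlist needs growth experiments. Evidence on persistence is also thin, and I will request later collections before calling any kinase abandoned.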